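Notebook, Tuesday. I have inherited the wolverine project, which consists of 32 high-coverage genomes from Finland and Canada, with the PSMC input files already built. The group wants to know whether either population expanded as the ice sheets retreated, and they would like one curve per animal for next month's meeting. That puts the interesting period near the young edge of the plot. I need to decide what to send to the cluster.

Genomes of one species can react oppositely when PSMC's first interval is divided: one loses a false recent peak while another gains one. Any blanket setting could therefore hand me a fake expansion.

So I'll queue 96 jobs, giving each wolverine `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"` under otherwise identical options. I can't skip the undivided version, since both divided ones might spike together. For each animal, I'll superimpose the results and keep whichever best avoids a lone towering step, noting my choice. Rises covering several steps won't count against a run.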